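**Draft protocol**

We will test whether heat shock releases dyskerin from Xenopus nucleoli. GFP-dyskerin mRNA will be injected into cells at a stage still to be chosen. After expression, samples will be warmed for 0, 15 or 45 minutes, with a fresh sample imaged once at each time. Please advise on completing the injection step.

**Comments**

Bleaching could mimic release in a time course, but you image each sample only once.

Your design does require loading a label into a structure before watching it leave. Structures completed earlier may admit almost none if their existing components rarely turn over.

Full-grown oocytes would give you that problem. With no nucleolar signal to lose, heat would seem to do nothing. Their nucleoli take up tagged Gar1 and Nhp2, but not detectably dyskerin or Nop10, probably because the core positions remain occupied. Dyskerin does accumulate in embryos, so complete the protocol as follows.

1. Inject embryos at the one- or two-cell stage, trying 100–500 pg, with tagged Gar1 in siblings as a control.
2. Wait about a day, until after gastrulation, and choose the lowest clearly visible dose.
3. In unheated, unwashed nuclei, divide background-subtracted nucleolar intensity by nucleoplasmic intensity.
4. Begin heating only if that ratio clearly exceeds one.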